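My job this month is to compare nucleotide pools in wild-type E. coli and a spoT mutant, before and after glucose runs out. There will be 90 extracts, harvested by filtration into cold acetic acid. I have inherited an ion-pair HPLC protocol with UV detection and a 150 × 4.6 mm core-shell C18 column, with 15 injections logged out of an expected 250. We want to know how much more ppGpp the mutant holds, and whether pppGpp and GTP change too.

On paper the column has plenty of life left, but ppGpp can start splitting around injection 30–50, early in my series. Some of its area would slip into a low, flat component and I would undercount it. Good GTP peaks would not rule that out. Retained divalent metals are the presumed cause, so solvent cleaning will do little.

I therefore need EDTA on the schedule, initially every 20–25 injections. Once I have confirmed that the packing tolerates pH 8, I will pump 20 mL of 5% acetonitrile, then 20–30 mL of 50 mM EDTA at pH 8.0, then immediately 30 mL of 5% acetonitrile, because EDTA precipitates in strong solvent. After the organic wash, I will reload the ion-pair reagent until retention settles. That interval is provisional, so I will log a ppGpp standard's area, width and symmetry now and every ten injections.

Cleaning may still leave pppGpp and prestarvation ppGpp invisible. I will try realistically spiked extracts first. If they fail, those two go onto strong anion exchange and GTP stays on C18.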